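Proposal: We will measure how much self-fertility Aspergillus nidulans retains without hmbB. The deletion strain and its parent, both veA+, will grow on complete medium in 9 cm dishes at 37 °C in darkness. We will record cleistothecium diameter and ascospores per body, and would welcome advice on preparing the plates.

Review: Whatever you choose will be applied to two strains whose needs may differ, and a common setting handicaps the one it suits less. Herbicide tests in yeast illustrate this: acidic medium strengthens one compound and weakens another, probably partly through uptake, so a single pH can make a good inhibitor look feeble.

Your sensitive setting is apparently aeration. The parent fruits sealed or unsealed, but on taped or ordinary unsealed plates the mutant makes tiny, nearly barren bodies. You could understate their capacity several hundredfold.

Tighter sealing is therefore no help. Specify 40–45 mL of agar per dish, left unsealed throughout, with taped and ordinary plates for comparison. Score the few normal-sized cleistothecia at the colony perimeter separately. Spores become abundant over four to six weeks while their viability falls, so harvest at four.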